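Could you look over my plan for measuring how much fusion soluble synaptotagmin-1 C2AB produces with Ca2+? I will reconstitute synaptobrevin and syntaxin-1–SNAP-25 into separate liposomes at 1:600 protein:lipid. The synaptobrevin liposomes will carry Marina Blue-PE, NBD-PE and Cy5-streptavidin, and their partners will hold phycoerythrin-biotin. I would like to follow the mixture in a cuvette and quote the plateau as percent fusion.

Your plateau will depend on which liposomes carry which probes. With C2AB and Ca2+, reversing your arrangement lowers content mixing and sharply lowers lipid mixing, although placement matters little with Munc18-1, Munc13-1, NSF, αSNAP and Ca2+ together.

Make a second pair with every probe in the opposite liposome, matching size, protein content and probe loading. Record both signals from both pairs. This reveals the gap but cannot tell you which pair is right. If the gap persists in a fresh preparation, report both orientations and call neither percent fusion.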